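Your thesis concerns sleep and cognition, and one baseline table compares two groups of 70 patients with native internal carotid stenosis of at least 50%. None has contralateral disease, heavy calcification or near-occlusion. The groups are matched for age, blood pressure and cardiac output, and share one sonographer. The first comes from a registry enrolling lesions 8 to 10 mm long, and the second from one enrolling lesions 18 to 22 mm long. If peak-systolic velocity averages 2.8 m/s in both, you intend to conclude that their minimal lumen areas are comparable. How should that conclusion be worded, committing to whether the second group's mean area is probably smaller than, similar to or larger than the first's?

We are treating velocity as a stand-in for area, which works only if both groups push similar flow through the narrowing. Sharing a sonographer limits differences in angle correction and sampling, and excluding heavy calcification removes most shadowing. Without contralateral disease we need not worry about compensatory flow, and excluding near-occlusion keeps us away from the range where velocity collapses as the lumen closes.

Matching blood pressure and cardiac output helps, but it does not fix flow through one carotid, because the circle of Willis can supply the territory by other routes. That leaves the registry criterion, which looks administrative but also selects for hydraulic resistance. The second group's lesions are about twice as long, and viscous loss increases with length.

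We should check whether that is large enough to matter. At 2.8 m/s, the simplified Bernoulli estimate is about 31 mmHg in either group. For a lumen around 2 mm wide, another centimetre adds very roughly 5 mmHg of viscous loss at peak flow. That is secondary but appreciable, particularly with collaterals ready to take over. As blood travels along the throat, though, that same friction slows a growing layer beside the wall, and the remaining flow is squeezed into a faster core. Doppler reports that core. Meanwhile, vessels downstream can dilate and absorb much of a few mmHg of extra loss. So does added resistance really lower the number we record? Length could reduce flow slightly and still raise the peak, and we lack the anatomy to calculate which prevails.

Here we have to rely on how patients' arteries turn out to behave, which the resistance argument would not predict. For lesions longer than about 7 mm, velocity at a given area tends to rise with length. The cause remains uncertain, and centres disagree about the effect. Taking that tendency as our best guide, the short lesions must be tighter to match the long ones at 2.8 m/s.

We should write: "Equal mean velocities do not establish comparable lumens; mean minimal lumen area is probably larger in the 18 to 22 mm group." We should verify that direction by imaging some patients from each group.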